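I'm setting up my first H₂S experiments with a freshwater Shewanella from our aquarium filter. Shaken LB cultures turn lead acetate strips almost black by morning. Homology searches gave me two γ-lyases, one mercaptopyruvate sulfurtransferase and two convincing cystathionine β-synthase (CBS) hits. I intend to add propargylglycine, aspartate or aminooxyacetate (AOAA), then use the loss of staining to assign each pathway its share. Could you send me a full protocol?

Plan for AOAA to increase staining. Strips measure production minus consumption, and bacterial CBS hits are often CysK and CysM, which consume sulfide to make cysteine. Your calculation assumes that every candidate is a source, and your nearly black controls would hide a rise.

1. Classify each hit by its annotated reaction. The lyases and sulfurtransferase are likely producers. Anything that combines O-acetylserine with sulfide is a consumer.

2. List what each inhibitor could hit on both sides. AOAA attacks pyridoxal phosphate, which cysteine synthases need. If they stop while a lyase continues, more H₂S escapes. Keep that prediction even for a low dose in LB, because the sink matters under those conditions in S. oneidensis.

3. Set up untreated cultures alongside separate treatments with 50 μM AOAA, 7.5 mM propargylglycine and 3 mM aspartate. If a γ-lyase dominates production, expect a rise, a large fall and little change, respectively.

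4. Hang 2% lead acetate strips above the cultures for about 20 hours. Reduce culture volume or exposure for all tubes until controls are only light brown. Normalize to cell density, measure the changes by methylene blue and titrate each active inhibitor.

5. Delete and complement the candidates, including cysK. More H₂S after both AOAA treatment and cysK deletion points to a sink, and complementation should undo the mutant's increase. AOAA should add little in that mutant if CysK is its target.

6. Retest minor producers with 10 mM cysteine in a strain lacking the main one, whose output can otherwise mask them.

Step 5 matters because the AOAA increase is established in just one species and its mechanism is inferred. A true CBS could give a decrease, as could doses high enough to inhibit the lyases. If you later work without oxygen, test sulfite and thiosulfate respiration separately.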